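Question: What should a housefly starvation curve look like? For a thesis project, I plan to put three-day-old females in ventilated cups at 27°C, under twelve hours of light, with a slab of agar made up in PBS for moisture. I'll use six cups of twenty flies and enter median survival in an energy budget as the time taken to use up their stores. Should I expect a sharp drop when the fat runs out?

Best answer: You may see a sharp drop, but consider what else changes when the food goes. Replacing a diet with a simple substitute alters a whole set of conditions at once. Any that hastens death gets counted as part of the deprivation you intended, and because every replicate shares it, close agreement gives no warning.

Your substitute leaves the flies with only saline to drink, and no trace metals. If that shortens their lives, your budget will have the stores running out too soon, and any burn rate calculated from that time will be too high.

There is reason to suspect this. Drosophila on PBS agar can die sooner than their reserves require. On the mineral base of their chemically defined (holidic) diet they live longer, up to roughly ten days at 29°C, and show late shifts in lipid that brief assays miss. Support is limited, and nobody has established whether minerals, pH or lower salt explains it. I wouldn't transfer either the effect or that duration to houseflies without checking.

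Run a pilot with four kinds of slab: PBS agar, water agar, 2% agar containing the holidic salts, trace metals and buffer, and the same mixture without its slightly caloric acetic acid, at matched pH. Replace slabs every second day and count deaths twice daily. If survival differs among the calorie-free slabs, the shorter times cannot be put down to reserves alone. Use the medium that sustains the flies longest, and assay triglyceride and glycogen near death before entering any time as exhaustion.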